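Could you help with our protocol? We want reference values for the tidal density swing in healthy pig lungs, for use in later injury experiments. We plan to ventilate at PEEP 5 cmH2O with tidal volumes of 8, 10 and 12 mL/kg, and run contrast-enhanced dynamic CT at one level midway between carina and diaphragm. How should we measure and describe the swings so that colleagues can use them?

Publish the swings uncorrected, as reference values for a fixed plane, and add a short check of the adjoining slices. In pigs scanned like yours, lung just cranial to that level is denser. It probably enters the plane on inspiration and makes the swing smaller than the tissue's own. Experience differs among labs, so establish this on your scanner.

1. In a few pigs, collect three touching 5 mm slices simultaneously at each tidal volume, centred on your reference level.
2. With your standard contrast and segmentation, compare their mean densities at end-expiration and, separately, at end-inspiration.
3. Use a branching vessel to confirm that inspiration moves tissue caudally.
4. Repeat this when you introduce injury, as the profile may change.

State the level, contrast protocol and ventilator settings beside the values, and don't offer them as whole-lung norms.

If the profile is flat, note that motion bias should be small. If density declines cranially, warn of possible overestimation. If it rises cranially and movement is caudal, label the table as probably conservative for the tissue's own swing.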